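Yolk reappears in the ovaries of fruit flies that have never left a cold incubator. Females chilled from emergence are most fully arrested at around three weeks, after which the arrest probably loosens. Keeping the temperature down doesn't keep egg development down.

In infected cell cultures, a drug that neutralises acidic compartments can slash virus yield when introduced during rapid replication, yet spare it when present throughout. The cells may compensate, or the sudden change may itself do damage. In either field, longer treatment can deliver less effect.

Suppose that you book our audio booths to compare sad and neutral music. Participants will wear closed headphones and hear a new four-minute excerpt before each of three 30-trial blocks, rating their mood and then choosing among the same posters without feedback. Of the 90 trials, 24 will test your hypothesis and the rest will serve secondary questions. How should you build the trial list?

Your later blocks test people who have already been treated. Music takes the place of the cold or the drug, and poster choices that of arrest or yield. If the pattern carries over, late trials will understate the music's influence. Neither parallel tells you when to measure, since the flies' response peaks only after weeks.

That guidance comes from film inductions, where successive clips can sustain mood ratings while their effect on choices drops steeply. Nobody knows why, and an even spread over three blocks may cost a third to a half of the effect. For music this remains a suspicion. Pilot with critical items counterbalanced across blocks, and plot choice differences by block. Unless these hold steady, put all 24 critical trials after the first excerpt, move secondary trials later, and preregister the first-block contrast.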